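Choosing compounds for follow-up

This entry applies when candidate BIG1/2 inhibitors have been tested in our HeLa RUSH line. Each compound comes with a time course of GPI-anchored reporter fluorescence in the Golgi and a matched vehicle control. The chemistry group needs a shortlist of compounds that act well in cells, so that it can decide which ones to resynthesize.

Do not rank compounds on these curves alone. Cells lacking BIG1/2 activity can still empty the Golgi through microtubule-dependent tubules, so a fully effective inhibitor may only double the exit time and be discarded as weak.

1. Test vehicle and each compound both with and without nocodazole. Apply 10 µM four hours before release and maintain it. This step matters most because it removes the escape route.
2. Confirm scattered stacks and continued export in vehicle controls, since otherwise retention is uninterpretable.
3. Include a reference inhibition. Use GBF1-M832L cells to prevent Golgi collapse, adding 10 µM brefeldin A at release or five minutes later, with cycloheximide. Expect essentially no exit in nocodazole. Test candidates under matching conditions.
4. Wash out the reference drug after 60 minutes in a parallel arm. Resumed export shows that the cells remain competent.
5. Image for two hours and mask all stacks with a Golgi marker. Measure arrival separately, because late delivery resembles slow exit.
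6. Fit F(t) = A·exp(−t/τ) + C from the peak, using the post-washout peak where relevant. Report the fraction retained for flat curves, which have no meaningful τ.
7. Compare τ(compound)/τ(vehicle) between microtubule conditions across independent experiments. Shortlist compounds that block or strongly delay exit in nocodazole, even if they looked modest before.
8. With microtubules intact, look for excess tubules that also carry a normally separate cargo, such as VSVG. Sharing suggests failed sorting. Score many cells, because evidence for mixing is sparse.
9. Locate retained cargo using Rab11 and high-resolution imaging, since attached endosomes can fall within the mask.
10. Corroborate with BIG1/2 knockdown. Expect a delay rather than a block, possibly because some protein remains.

The shortlist reflects effects on microtubule-independent export. It does not establish target specificity or the fraction of normal traffic affected.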